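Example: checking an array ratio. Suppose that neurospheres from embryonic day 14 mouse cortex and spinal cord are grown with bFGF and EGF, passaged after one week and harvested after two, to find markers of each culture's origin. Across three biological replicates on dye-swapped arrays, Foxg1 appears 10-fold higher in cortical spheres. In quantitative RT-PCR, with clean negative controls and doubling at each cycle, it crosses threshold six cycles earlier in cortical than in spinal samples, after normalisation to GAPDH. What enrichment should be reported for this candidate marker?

Six cycles at a doubling per cycle gives 2 to the sixth power, or 64-fold, so the question is why your array says ten. Two-colour arrays work best for transcripts that sit comfortably above background in both samples. Foxg1 is unlikely to meet that condition, because it is a telencephalic gene with very little expression in spinal cord. Background and cross-hybridisation then inflate the denominator and compress the ratio. An extra signal of just under a tenth of the cortical level in both channels would turn 64 into ten, which is quite ordinary, and dye swapping would not remove it.

The PCR relies on efficient amplification, a signal distinct from the blanks and a stable reference. You have the first two. GAPDH would have to differ about sixfold between similarly grown spheres to explain the discrepancy, which is unlikely.

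You might also wonder about maturity, since cord develops ahead of cortex and the same embryonic day is not the same stage. That could matter for modest differences in neurogenic or glial genes. However, Foxg1 is regionally restricted from early patterning onwards, and spinal progenitors do not pass through a comparable Foxg1-rich phase, so timing is not a credible explanation for a gap this large.

I would report Foxg1 as about 64-fold enriched in cortical over spinal neurospheres by qRT-PCR, normalised to GAPDH. Give the 10-fold array value alongside it as agreeing in direction but probably compressed. Foxg1 stands as a marker of these cultures' cortical rather than spinal origin.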